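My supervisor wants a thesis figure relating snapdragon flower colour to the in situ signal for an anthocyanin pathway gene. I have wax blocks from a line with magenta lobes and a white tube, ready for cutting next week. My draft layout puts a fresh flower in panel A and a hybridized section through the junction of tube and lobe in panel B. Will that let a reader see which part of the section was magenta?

Those two panels ask the reader to jump from a curved petal to a thin slice. I may be able to show colour in the slice itself. Snapdragon anthocyanin is water-soluble, yet it can still be seen in wax sections, and can then disappear as they are dewaxed and taken through the in situ. There isn't much evidence on either point, but if I wait until I'm assembling the figure, any chance will have passed.

So I'll cut across the junction, inspect the slides before removing the wax, and photograph every section that shows magenta. I don't yet know which will give the clearest signal, so each filename needs the slide number and section position. After the usual hybridization, I'll locate those sections and photograph them again.

The legend should describe the colour as a guide to the pigmented region. Pale tissue near the junction could already have lost its pigment, so I won't draw an exact border.

I'll plan for three panels: the fresh flower, a section in wax, and that same section with its signal.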